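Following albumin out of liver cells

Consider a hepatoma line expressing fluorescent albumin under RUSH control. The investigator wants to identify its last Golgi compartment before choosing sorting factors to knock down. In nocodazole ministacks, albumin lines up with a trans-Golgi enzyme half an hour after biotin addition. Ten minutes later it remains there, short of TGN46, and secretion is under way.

Albumin may already be accumulating in the trans-Golgi network (TGN). Fluorescence position is a weighted average, so incoming cis cargo plus TGN cargo can resemble one trans pool. Before excluding TGN factors, image at 60 minutes or later, once the ER has drained. Use immunogold electron microscopy at the half-hour to look for separate cis and TGN peaks. Finally, insert a site for the TGN-enriched protease furin and test whether secreted molecules are cleaved. Agreement supports passage. Evidence is largely from HeLa cells and varies between laboratories, so confirm it in each line.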